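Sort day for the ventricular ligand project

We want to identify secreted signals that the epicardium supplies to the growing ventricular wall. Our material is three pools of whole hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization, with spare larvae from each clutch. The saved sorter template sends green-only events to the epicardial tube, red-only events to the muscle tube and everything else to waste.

1. Put the spare larvae on the confocal first. With detection sensitive enough for faint red, step through single planes and tally green cells with and without mCherry on the ventricle and outflow tract. Ventricular epicardium can show both colors, so the template may be sending our target cells to waste.
2. Redraw the template once their epicardial position is confirmed. Accept live, green singlets that are weakly red as well, using unlabeled and one-color hearts as references. Otherwise, our ligand list will probably overstate the outflow tract's contribution.
3. Cut off the outflow tracts before dissociation. Widening the gate restores ventricular cells but does not remove their neighbors.
4. Leave the muscle gate red-only, so that it takes no double-positive epicardium.
5. Check for real doublets. The sorted two-color proportion should resemble the ventricular tally, and the epicardial tube should have more postnb, wt1a and aldh1a2, and less sarcomeric RNA, than the muscle tube.
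6. Label earlier green-only samples as probably outflow-enriched and only partly representative of the ventricle. Their composition is an inference, and the extent of the skew has not been established.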